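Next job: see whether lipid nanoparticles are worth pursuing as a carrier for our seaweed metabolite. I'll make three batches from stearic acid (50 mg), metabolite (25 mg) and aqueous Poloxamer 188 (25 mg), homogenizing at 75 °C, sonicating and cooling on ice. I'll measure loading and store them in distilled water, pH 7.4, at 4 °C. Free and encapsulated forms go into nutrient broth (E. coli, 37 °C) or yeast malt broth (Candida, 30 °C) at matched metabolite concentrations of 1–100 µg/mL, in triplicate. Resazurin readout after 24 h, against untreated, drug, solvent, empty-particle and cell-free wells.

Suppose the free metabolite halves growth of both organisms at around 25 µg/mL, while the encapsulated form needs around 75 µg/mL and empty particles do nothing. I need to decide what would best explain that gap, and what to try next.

A threefold shift at matched doses suggests that the cells see roughly a third as much active metabolite from the particles. Stearic acid melts near 69 °C, so it is solid at both assay temperatures, and a lipophilic compound can stay trapped in it or keep partitioning into it. Release late in the incubation also counts for less, because the culture has already grown. A similar shift in two very different organisms fits a cause in the formulation, and your empty-particle and cell-free wells make carrier effects or dye interference unlikely explanations.

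The main alternative is that heating, sonication or aqueous storage damages the metabolite. To explain the whole gap, about two thirds would have to be inactivated while still being counted in your loading measurement. That is a lot for brief processing and cold storage, although an oxidation-prone compound could suffer some loss. Measuring intact metabolite by HPLC near the assay date deals with this better than bulk absorbance. The same measurement protects you against dosing from nominal loading, which matters because a 1:2 ratio of compound to lipid is ambitious.

My best explanation is therefore slow or incomplete release. Next, measure release into both broths at their assay temperatures over 24 h, concentrating on the early hours. Separate the particles by ultrafiltration, with a free-metabolite recovery control for membrane binding. Also extract some particles and retest the recovered metabolite, which should again halve growth near 25 µg/mL if it was merely retained.

If that holds, try a less crystalline matrix by replacing some stearic acid with a liquid lipid such as medium-chain triglyceride, or make smaller particles, with fresh empty controls. The present formulation offers no 24 h potency advantage, so I would pursue it beyond one reformulation round only if you need better stability, dispersibility or prolonged action.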